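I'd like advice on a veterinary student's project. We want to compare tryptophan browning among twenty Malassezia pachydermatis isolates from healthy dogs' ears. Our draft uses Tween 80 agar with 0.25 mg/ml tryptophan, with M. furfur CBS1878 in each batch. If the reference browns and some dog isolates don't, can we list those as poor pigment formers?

Leave them unclassified on that evidence. Within M. furfur, CBS1878 browns on Tween 80 agar, whereas CBS14141 looks weak there at your dose despite browning dose-dependently on peptone-free modified Dixon or minimal agar. Your reference can thus succeed while a producer is missed. That pattern is not established for M. pachydermatis, so check it directly.

Plate equal inocula on Tween 80 and peptone-free modified Dixon agars, with and without 0.5 mg/ml tryptophan, at 30 °C. Tryptophan-dependent browning only on Dixon at day 8 exposes an underestimate. Have your student compare isolates using the Dixon pairs.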